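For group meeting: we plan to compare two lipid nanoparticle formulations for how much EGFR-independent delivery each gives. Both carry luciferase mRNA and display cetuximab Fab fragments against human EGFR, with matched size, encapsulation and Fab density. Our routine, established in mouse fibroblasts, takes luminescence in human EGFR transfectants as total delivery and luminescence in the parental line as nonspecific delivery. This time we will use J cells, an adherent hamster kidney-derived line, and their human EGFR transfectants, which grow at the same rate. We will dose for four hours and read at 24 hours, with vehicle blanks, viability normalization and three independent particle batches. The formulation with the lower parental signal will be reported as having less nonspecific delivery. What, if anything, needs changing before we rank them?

The ranking requires parental luminescence to represent delivery without EGFR engagement. Matched size, encapsulation and Fab density remove the obvious particle differences, while blanks, viability normalization and independent batches cover background, toxicity and preparation variability. Differences in endosomal escape are a legitimate part of functional delivery.

What has changed from the established routine is the host species. Cetuximab does not appreciably recognize mouse EGFR, so parental mouse fibroblasts provide a valid baseline whether or not they express their own receptor. Parental J cells lack human EGFR, but that does not establish that they lack a cetuximab target. An adherent kidney-derived line may express hamster EGFR, and since recognition depends on a few contact residues, failure to bind the mouse protein does not settle binding to the hamster one. Neither expression nor cross-reactivity is given, and equal growth rates address neither.

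Matching Fab density might seem to make any such contribution cancel. However, equal binding need not give equal luminescence, because the formulations may release mRNA with different efficiencies after receptor uptake. A formulation with little nonspecific entry but efficient receptor-mediated delivery could then give the higher parental signal and be wrongly ranked as worse. Vehicle blanks would not reveal this.

Competition separates these contributions without altering the particles. Both formulations should be tested with a saturating excess of free cetuximab Fab, added before and throughout the four-hour dose, alongside an equal concentration of irrelevant Fab. The same treatment of the transfectants shows whether the block works. If it does and the parental signal is unchanged, the original baseline stands. A cetuximab-specific fall would instead indicate that the baseline includes targeted delivery.

The plan should therefore gain this competition arm, and the formulations should be ranked on the parental signal remaining under cetuximab block.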